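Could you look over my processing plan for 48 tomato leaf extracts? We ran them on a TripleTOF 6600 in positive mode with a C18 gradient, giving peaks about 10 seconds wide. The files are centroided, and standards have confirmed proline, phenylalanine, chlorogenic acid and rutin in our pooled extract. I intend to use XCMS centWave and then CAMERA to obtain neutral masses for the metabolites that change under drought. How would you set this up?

Turn off centWave's prefilter before anything else. Its default demands three scans reaching an intensity of 100, which most TripleTOF adducts and fragments may fail. Your table would still show protonated ions, but CAMERA needs a second related ion to calculate each mass.

1. Begin with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Processing will be slower, and the table may more than double.
2. In the pool's raw spectra, list the co-eluting companions of your four compounds. Give early-eluting proline particular attention, and add some faint known metabolites.
3. Tighten the prefilter and `snthresh` only while those companions survive.
4. Apply `groupFWHM`, and try annotation with and without `groupCorr`. Loosen its cutoff if it divides real partners.
5. Count correct masses, checking detection, grouping and adduct rules for each miss.
6. Overlay ion chromatograms for your drought candidates, and carry unannotated features forward as provisional [M+H]+.

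Support for these settings is limited, so also run the pool with the default and compare.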